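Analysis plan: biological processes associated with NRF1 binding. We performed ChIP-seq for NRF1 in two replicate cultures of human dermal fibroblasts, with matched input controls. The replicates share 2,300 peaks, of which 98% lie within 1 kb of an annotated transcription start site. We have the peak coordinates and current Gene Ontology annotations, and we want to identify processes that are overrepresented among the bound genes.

Most analysts would first assign each peak to the nearest start site, and we will do so. That rule becomes inadequate when many peaks lie more than 5 kb away, because enhancers can skip neighboring genes. Such data call for enhancer-gene links on unextended enhancers, with every unlinked peak still going to its nearest gene. Here, 98% of peaks are at promoters and would receive the same gene either way. We will therefore use nearest-gene assignments, run Poly-Enrich to adjust for assigned sequence length, and report terms at FDR < 0.05.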